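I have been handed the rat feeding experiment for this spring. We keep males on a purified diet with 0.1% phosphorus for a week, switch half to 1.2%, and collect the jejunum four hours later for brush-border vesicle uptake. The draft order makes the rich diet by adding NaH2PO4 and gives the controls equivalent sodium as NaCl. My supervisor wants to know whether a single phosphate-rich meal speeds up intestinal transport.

What else changes with that salt? I would be adding 355 mmol of dihydrogen phosphate per kilogram, and about 80% releases a proton at blood pH. That makes roughly 280 mmol of acid, which NaCl does not mimic. If uptake rose, I couldn't credit phosphate, especially as the rise reported on acidic food has not been reproduced on pH-matched food.

So I'll aim for pH 7.2, starting with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. I'll slurry both finished diets identically in water and adjust until their readings agree. The blend brings nearly 2% potassium, so I must balance that along with sodium, then check urine pH and blood bicarbonate.

I also need food weights on the switch day, since the controls may eat considerably more. Falling renal uptake and rising urinary phosphate will confirm that the meal worked.

Acidity is still an unproven explanation, and labs disagree. I'll check it here by keeping the original high-phosphate recipe as a third, cation-controlled group. A rise in that group alone would implicate the formulation.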